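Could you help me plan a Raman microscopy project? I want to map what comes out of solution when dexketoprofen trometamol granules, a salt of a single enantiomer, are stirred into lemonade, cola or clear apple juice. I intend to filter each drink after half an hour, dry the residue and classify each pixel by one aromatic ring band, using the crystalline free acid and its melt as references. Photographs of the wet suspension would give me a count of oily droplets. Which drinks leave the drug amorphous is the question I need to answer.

What stands out is that a soluble salt meets acid, so the free drug can separate from supersaturated solution in a form you have no reference for. An unfamiliar crystal can share the melt's marker band, as dried (S)-ibuprofen precipitate does. Your photographs cannot settle the matter either, since round, wet ibuprofen particles can contain crystals. Dexketoprofen may behave differently, so check it in each drink.

First, record full-range spectra of the salt, the crystalline acid and the melt. Add the excipients and each drink alone so that you can recognize their peaks.

Next, take wet aliquots as soon as cloudiness appears and again at your half-hour endpoint. Sample the turbid liquid separately from sediment and any halo around the granules, and examine everything promptly.

The most important step is to make two observations on the same particles. Compare the whole spectrum with the melt, including 2850–3100 cm⁻¹, looking for extra or sharper peaks. Then rotate the sample between crossed polarizers and look for birefringence. Include the perfectly round particles. They could be droplets that have crystallized internally, but a sphere containing crystals must leave your amorphous count however it formed.

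If you can borrow a second harmonic generation microscope, overlay its images on the Raman maps. A single enantiomer suits this technique. Rotate the laser polarization, since crystals can look dark in some orientations.

Then examine the dried residue, keeping its results separate, because filtering and drying could produce a form that was never in the drink. Wherever particles have the melt's marker but show birefringence or additional or narrower peaks, abandon that marker and confirm by powder diffraction.

Build your maps from the wet samples, and color a region amorphous for that drink and time only when its whole spectrum matches the melt and the independent test finds no order.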